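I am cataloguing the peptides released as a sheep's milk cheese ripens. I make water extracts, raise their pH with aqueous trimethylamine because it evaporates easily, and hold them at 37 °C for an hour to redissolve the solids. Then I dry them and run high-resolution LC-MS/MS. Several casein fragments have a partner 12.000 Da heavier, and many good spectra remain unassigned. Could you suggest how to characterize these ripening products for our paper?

First find out whether they came from the cheese at all. Trimethylamine can contain formaldehyde, which reacts with peptide N-termini and, after water is lost, leaves one extra carbon. That is exactly 12.000 Da. Replacing or distilling the reagent is not a dependable cure.

1. Split an extract three ways. Give one portion no trimethylamine and another your current stock. For the third, blend n-propylamine into the stock at 7–9 moles per 100 moles of trimethylamine, and wait 20 minutes at room temperature before use. The primary amine scavenges the aldehyde.
2. Compare the partners. Those seen only with untreated stock are preparation artifacts. Any that persist without trimethylamine need another explanation.
3. Search your existing files with +12.000 as a variable N-terminal modification. Expect spacings of 6.000 for doubly charged ions, with heavier b ions and normal y ions.
4. Spike a separate portion with formaldehyde as a positive control.

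Little is known about yields in food extracts, so measure yours. Count confirmed artifacts under their parent peptides, and use pretreated base from now on.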